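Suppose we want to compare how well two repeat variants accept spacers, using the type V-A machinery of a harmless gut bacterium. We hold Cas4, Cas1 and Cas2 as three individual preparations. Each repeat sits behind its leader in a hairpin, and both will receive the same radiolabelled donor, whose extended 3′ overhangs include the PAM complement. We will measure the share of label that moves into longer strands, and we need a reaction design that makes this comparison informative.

Label reaches the product only if the donor is trimmed, survives and is joined. Thus, approximately,

product fraction = fraction trimmed to a usable size × fraction of that DNA integrated.

The repeats affect the second factor, while Cas4 supplies the first. Although Cas1 stimulates Cas4 in some type I systems, it can abolish cleavage among individually prepared type V-A proteins. Mixing them all then drives the first factor towards zero, and both repeats look inactive whatever their merits.

Joining requires Cas1, so we separate the factors in time. We expose 10 nM donor to about 5 µM Cas4 alone, with magnesium and DTT, for 30 minutes at 18 °C. Overdigestion also lowers the first factor, so we titrate for persistent shortened DNA. We then divide it between the targets, adding 1 µM Cas1 and 5–10 µM Cas2 for 30 minutes at 30 °C. A complex co-expressed and purified intact offers another route.

The inhibition premise rests on a single system, so we verify it here by also trying simultaneous addition.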